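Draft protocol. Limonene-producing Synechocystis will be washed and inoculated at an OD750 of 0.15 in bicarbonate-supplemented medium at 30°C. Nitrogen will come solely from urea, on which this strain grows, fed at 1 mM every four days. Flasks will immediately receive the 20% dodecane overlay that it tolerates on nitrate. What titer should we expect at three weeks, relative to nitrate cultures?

Comments. Urea overdose is the obvious worry, but your small, spaced feeds address that.

My concern is a tolerance borrowed from other conditions. Effects absent in an easy test can emerge under an added demand. Bonds joining two membranes, for instance, look immobile at rest, yet slide aside when water blisters pull on them.

Nitrate may be your easy test, making any forecast from it too high. In Cyanothece PCC 7425, for unknown reasons, dodecane barely affects nitrate cultures but inhibits dilute urea cultures, costing more limonene than early trapping saves. For Synechocystis this is only a suspicion, so recheck tolerance, as after any medium change:

1. Compare immediate, 72-hour and no overlay in triplicate.
2. Repeat on nitrate, using 2 mM per 1 mM urea.
3. Divide each overlaid culture's growth by its overlay-free control's.
4. If immediate addition inhibits, start with the 72-hour delay, confirming the choice by total limonene per culture volume.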